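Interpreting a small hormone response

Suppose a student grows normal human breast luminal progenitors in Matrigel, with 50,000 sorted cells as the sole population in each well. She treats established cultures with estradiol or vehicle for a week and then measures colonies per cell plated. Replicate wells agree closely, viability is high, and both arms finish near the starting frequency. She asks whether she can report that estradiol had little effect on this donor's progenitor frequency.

She can. Irradiated fibroblasts in a gel can conceal an estradiol response by raising progenitor frequency themselves, but her dense cultures held only progenitors. She should report the usual ratio of treated to vehicle frequency, with its uncertainty. Findings differ among laboratories, so she should test more donors before generalizing.

Whether the cells sensed the hormone is checked by measuring PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps on treatment day seven. Estradiol generally induces PGR, yet unchanged PGR and TFF1 cannot alone establish that a culture is unresponsive.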